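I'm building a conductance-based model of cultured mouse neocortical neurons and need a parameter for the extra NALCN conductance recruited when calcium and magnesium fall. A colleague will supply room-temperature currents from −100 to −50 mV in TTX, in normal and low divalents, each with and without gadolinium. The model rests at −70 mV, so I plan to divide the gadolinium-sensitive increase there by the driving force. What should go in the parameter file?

Choose the parameter after inspecting the whole voltage range. In these neurons the response reverses near −60 mV, possibly because an outward current opposes NALCN, so a small value at rest doesn't justify a small NALCN conductance.

Compute D(V) = [I(low) − I(normal)] − [I(low, Gd) − I(normal, Gd)]. If it is linear and heads to zero near 0 mV, your calculation stands. If it reverses well below that or shows time-dependent outward current, use g = D(−100)/(−100 mV), taking the voltage where contamination appears minimal. Your model will then produce 0.7 × D(−100) at rest.

Check that D(V)/V levels off at the most negative steps and that the inward traces don't decay. Even then, g is no ceiling. Other inward currents would inflate it, and conductance lost with hyperpolarization would make it too small. Ask your colleague for seal records and confirmation by knockout or knockdown.

If both checks pass, enter g provisionally, vary it in both directions, and document the net resting current beside it. If either fails, mark the parameter unresolved.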